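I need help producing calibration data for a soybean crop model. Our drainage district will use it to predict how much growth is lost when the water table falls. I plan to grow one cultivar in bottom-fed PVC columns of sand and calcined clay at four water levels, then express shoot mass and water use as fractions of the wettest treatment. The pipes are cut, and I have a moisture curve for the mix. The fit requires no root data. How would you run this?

Every fraction you fit depends on the wettest treatment growing normally, so protect that denominator first. Soybean in bare PVC can develop small shoots and shallow roots even when well watered. You cannot assume this cancels in a ratio, since rooting depth affects access to water.

1. **Plan on polyethylene liners for every column, regardless of root sampling.** Borders need them too, to provide normal shade. Support for this comes from only one soybean system, with no known mechanism or correction factor. You can check it by comparing shoot mass and root depth in replicated lined and bare columns.
2. **Grow your cultivar to maturity in the actual clay.** A product with an excellent moisture curve may still cause necrotic leaves and early death.
3. Combine three volumes of granitic sand with two of the accepted clay. Load it over 5 cm of gravel at the inlet of a capped pipe measuring 10 cm by 40–60 cm. Plumb in a sight tube, float valve and reservoir.
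4. Add 36-µm nylon mesh, a 50-cm upper pipe and its open-ended liner. Fill while tapping, making sure the mix meets the mesh.
5. With water 2 cm under the mesh, saturate from above and drain to stable readings, roughly four days.
6. Plant, cover until seedlings emerge, and spread 1 cm of gravel.
7. Once plants are established, lower the tables. Drops of 10–30 cm may cost roughly a fifth to a half of shoot mass, but choose levels using moisture plotted against height.
8. Record water use as reservoir drawdown times cross-sectional area, leaving out about four days after each lowering. Look for stable profiles and negligible drawdown after cutting.
9. Before fitting, dig into a few controls. If they are stunted or shallow-rooted, examine liners and clay, then surface moisture, and consider shorter columns.

Validate the model against field data before the district relies on it.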